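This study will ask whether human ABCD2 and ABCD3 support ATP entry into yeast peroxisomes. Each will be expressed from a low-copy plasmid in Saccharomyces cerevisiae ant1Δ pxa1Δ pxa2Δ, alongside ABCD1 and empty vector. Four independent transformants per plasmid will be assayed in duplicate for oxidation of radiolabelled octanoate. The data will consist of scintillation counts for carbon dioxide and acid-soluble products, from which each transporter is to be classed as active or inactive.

Base the classification on ethanol-grown cells, with ethanol-grown empty vector as the reference. ABCD2 and ABCD3 both increase oxidation under that condition. After conventional oleate culture neither gives a significant increase, and both would be misclassified. ABCD1 is detectable after either, so the run would still pass its positive control.

**Culture.** All transformants will grow overnight at 28°C in one batch of medium comprising 2% ethanol, yeast nitrogen base at 6.7 g/L, yeast extract at 1 g/L, 25 mM potassium phosphate (pH 6) and required supplements. It will contain neither oleate nor Tween 80.

**Measurement.** Washed cells will be adjusted to OD600 1 in 9 g/L NaCl, then diluted tenfold into saline with 50 mM MES (pH 6) and 10 µM [1-¹⁴C]octanoate. After one hour in sealed vials at 28°C, perchloric acid will end the reaction, and CO₂ will be trapped overnight in NaOH.

**Primary comparison.** Oxidation is the sum of labelled CO₂ and acid-soluble products. Duplicates will be averaged to give one value per transformant. Each construct's mean will be divided by the empty-vector mean, and a ratio significantly above one will count as activity. ABCD1 will serve only to confirm assay performance. A construct without a gain will be examined for expression and peroxisomal targeting.

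**ATP follow-up.** Since oxidation also requires CoA, a gain is indirect evidence of ATP transport. We will first try a peroxisome-targeted ATeam sensor in ethanol-grown cells, with nonbinding and cytosolic versions as controls. Readings will be taken in 25 mM MES (pH 6) with 2% glucose, the suspension that works for oleate-grown cells.

**Decision rule.** A transporter that raises both oxidation and peroxisomal ATP above empty vector will be reported as supporting ATP uptake. One that raises oxidation alone will be reported as active in the octanoate assay.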